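An agent compared only with its absence is credited with everything its presence does. A prime editor sent to disable a reporter gene illustrates this. Just directing its DNA-nicking enzyme to the gene can reduce reporter protein, by an unknown mechanism. Protein loss relative to an untargeted editor therefore tends to exaggerate editing, which is better measured by sequencing.

**Worked case.**

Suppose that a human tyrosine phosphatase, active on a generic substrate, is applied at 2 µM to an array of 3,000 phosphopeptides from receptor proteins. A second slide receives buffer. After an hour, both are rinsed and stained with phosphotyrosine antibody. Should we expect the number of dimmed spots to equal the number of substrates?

The buffer slide, like the untargeted control, never has enzyme at the site being measured. Staining, like reporter protein, can fall without the intended chemical change: phosphatase left on a peptide could block the antibody. The count may therefore run high, by an amount that the analogy cannot supply.

A dimmed spot is not proof of phosphate removal. Indeed, a catalytically dead mutant can dim more spots than the working enzyme, and this remains unexplained. Run such a mutant at 2 µM, investigating shared hits because it may trap substrates. Look for retained protein with an antibody against the phosphatase. Finally, as the counterpart of sequencing, incubate soluble hits with enzyme and measure dephosphorylated product by HPLC.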